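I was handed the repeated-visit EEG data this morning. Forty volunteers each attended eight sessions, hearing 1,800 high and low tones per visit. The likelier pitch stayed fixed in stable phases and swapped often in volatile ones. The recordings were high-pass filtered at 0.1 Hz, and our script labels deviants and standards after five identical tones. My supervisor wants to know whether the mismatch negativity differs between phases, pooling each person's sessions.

Will the script leave me enough trials? I am estimating a difference between two difference waves, so each person's standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and the counts are deviants and standards in each phase.

With one lightly filtered session, I would worry. Requiring five identical predecessors leaves only about 50 to 60 trials per cell, which can show a clear mismatch negativity yet miss its smaller change between phases. There I would require just two predecessors, roughly doubling the count.

But these people came eight times. Pooling gives me about 400 to 480 trials per cell before artefact rejection. That puts the error near 0.1σ, about half of what a single session would give even with two predecessors. The shortage that would justify changing the rule is absent.

I will keep the five-tone script. After routine cleaning and counting, I will compute deviant minus standard in each phase, subtract volatile from stable for each person, and report the group mean with its confidence interval.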